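A sugar biologist whose cells stop binding antithrombin would naturally assume that they have lost the sulfate modification it recognises. Yet most of that modification can remain, in structures that antithrombin ignores. Mass spectrometry of the individual structures reveals what is left.

A virologist might similarly trust a normal PCR signal as evidence that papillomavirus has not broken open and joined a chromosome. But a short target reveals only breaks that interrupt it, and wider coverage finds more. In each case, the assay sees fewer forms than its user supposes.

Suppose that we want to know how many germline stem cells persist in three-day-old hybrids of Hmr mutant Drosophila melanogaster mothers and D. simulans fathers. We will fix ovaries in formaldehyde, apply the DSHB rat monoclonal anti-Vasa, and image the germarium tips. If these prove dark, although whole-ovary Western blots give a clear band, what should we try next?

The plan trusts one binding site to represent two related proteins, and whichever lacks the site will seem absent. Like antithrombin, the antibody may be ignoring material that is there, leading us to write off surviving stem cells. The blot offers no comfort, since older egg chambers can supply its band.

As with the virus, the remedy is broader coverage. The monoclonal sees melanogaster Vasa alone, whereas these hybrids display only simulans Vasa from the germarium through stage 3, so inhabited tips can look deserted. Restain with an antibody confirmed on germaria from both species, and adjust imaging for weak hybrid signal. Then add alpha-spectrin, and count a cell as a stem cell only if it has a round spectrosome and sits in the niche.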